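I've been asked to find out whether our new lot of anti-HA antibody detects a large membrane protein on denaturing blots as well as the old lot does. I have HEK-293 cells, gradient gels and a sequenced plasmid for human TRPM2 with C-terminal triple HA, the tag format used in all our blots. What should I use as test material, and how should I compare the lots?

That plasmid puts a sizeable tail next to a working domain, and such additions can disable a protein that otherwise looks fine. Indeed, this one reaches the surface with hardly any H2O2 response and much reduced ADP-ribose currents, probably because NUDT9H is disturbed. For recordings, I'd put a stop straight after the first HA to regain most function.

But the defect can mislead me only if my answer depends on the channel opening. Here it will be unfolded in SDS, and the triple-tagged protein runs at its expected size. I'll transfect the plasmid unchanged, blot duplicate dilutions of one lysate beside mock lysate, and probe with each lot under identical conditions.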